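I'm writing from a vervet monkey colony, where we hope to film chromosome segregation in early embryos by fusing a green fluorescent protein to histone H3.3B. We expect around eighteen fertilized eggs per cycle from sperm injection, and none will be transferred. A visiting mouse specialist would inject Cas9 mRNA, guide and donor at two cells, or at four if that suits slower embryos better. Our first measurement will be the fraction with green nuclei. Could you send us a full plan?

Have your visitor inject on the day of fertilization, while the embryos are zygotes. The two-cell advantage in mice reverses in cynomolgus monkeys: at CDX2, with Cas9 mRNA and a linear donor, two-cell injection yields a much lower fraction of positives, and four-cell injection yields the lowest even when no blastomere is missed. The ranking is untested in vervets, so take the zygote as your default.

Add CasRx knockdown of POLQ as well. It improves knock-in at both CDX2 and H3.3B in cynomolgus embryos, where the gain is roughly 25 percentage points.

1. Design four CasRx guides against the vervet POLQ transcript.
2. Make a linear donor by PCR, with about 800 bp of vervet homology on either side of the tag, and purify it.
3. Assemble 10 µl of RNase-free solution. Cas9 mRNA, CasRx mRNA and donor each go in at 100 ng/µl. The H3.3B sgRNA and each POLQ guide go in at 50 ng/µl.
4. Look for two pronuclei six hours after sperm injection, and inject 1–3 pl once you see them.
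5. Start from the cynomolgus culture conditions, which are HECM-9, 37 °C and 5% CO2, with 5% FBS from eight cells onward.
6. Score blastocysts for green nuclei, and run junction PCR when filming is finished. Express both results per injected embryo so that losses are counted.

Because your species differs, divide the early cycles among plain zygote injection, plain two-cell injection and zygote injection with knockdown. Only repeated wins for the two-cell group would justify changing stage. Should the knockdown seem to add nothing, measure POLQ RNA before abandoning it, to see whether your guides are depleting it. Expect zygotes with knockdown to come out ahead, and then commit all remaining cycles to that treatment.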